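Macrophages in serum-free medium can swallow more bare polymer particles when given saturating fucoidan, a supposed blocker of uptake receptors. Nobody knows why, but the increase can conceal a real blockade of protein-coated particles. In general, an inhibitor's measured effect combines every process it alters on the way to the readout.

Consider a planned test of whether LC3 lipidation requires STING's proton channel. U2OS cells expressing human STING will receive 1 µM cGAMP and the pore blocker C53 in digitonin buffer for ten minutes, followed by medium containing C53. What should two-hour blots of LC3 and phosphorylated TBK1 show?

Like fucoidan, C53 can alter a second process, although here the two actions push the same way. Added with agonist, it can trap STING in puncta before the Golgi, upstream of the main lipidation sites. These puncta still activate TBK1. Expect, therefore, little lipidation and preserved phosphorylation, a pattern that looks selective but does not isolate the channel.

Because findings differ between laboratories, check localisation directly. Stain STING and GM130 at half-hour intervals to find the Golgi peak, expected near 30 minutes. Then stimulate with cGAMP alone, restore inhibitor-free medium, and add C53 at that peak, before LC3 puncta develop. Keep a simultaneous arm for comparison. Lost lipidation supports channel dependence once confocal images confirm that STING has passed through the Golgi.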